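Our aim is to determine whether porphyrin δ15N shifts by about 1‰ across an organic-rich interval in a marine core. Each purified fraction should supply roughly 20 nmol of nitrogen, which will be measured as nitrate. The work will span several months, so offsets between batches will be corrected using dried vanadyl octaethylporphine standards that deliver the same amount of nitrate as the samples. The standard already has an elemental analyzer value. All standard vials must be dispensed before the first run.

The usual first move would be to borrow a yield of around a tenth for unirradiated porphyrin in persulfate and dispense 50 nmol per vial. That yield appears to belong to a reagent with too little base. In strong alkali this standard converts almost entirely, so those vials would contain about 200 nmol of nitrate. The blank would then carry a tenth of the weight it has in the samples, and batch corrections could miss a blank change that mimics a stratigraphic shift.

We will dispense 20/4 = 5 nmol of pigment into each combusted vial. Once dry, it will be capped with 1 mL of 0.05 M recrystallized potassium persulfate in 0.5 M sodium hydroxide and held at 120°C for 55 minutes. The standard needs no ultraviolet step. Low recovery will prompt an alkalinity check, and blank-corrected δ15N should fall within about 0.4‰ of the combustion value.

Full conversion without irradiation is unestablished for core extracts. These will be irradiated, with their own solvent blanks, until paired splits show matching yields and δ15N.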